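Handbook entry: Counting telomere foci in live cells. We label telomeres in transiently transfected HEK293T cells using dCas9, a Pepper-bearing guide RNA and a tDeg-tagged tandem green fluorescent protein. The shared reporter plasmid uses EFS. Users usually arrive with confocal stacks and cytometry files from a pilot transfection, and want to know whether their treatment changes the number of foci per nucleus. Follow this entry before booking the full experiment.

Settle reporter expression before counting anything. EFS can apparently produce reporter faster than cells degrade it. The resulting glow hides faint foci, so a treatment that changes background could seem to change their number.

1. Build UbC and miniCMV versions. UbC is the starting choice, with roughly tenfold activation expected from circular Pepper. Expect somewhat less from miniCMV, because low expression limits signal, and only about twofold from EFS. Using less EFS plasmid may help but needs testing.

2. Transfect each with and without circular Pepper, and measure at your planned imaging time. Keep Pepper expression comparable so that differences reflect the promoter.

3. Calculate activation by cytometry as mean fluorescence with Pepper divided by mean fluorescence without it. Record whether you subtracted autofluorescence, since this raises the ratio. Choose the highest ratio with a nearly dark control and usable signal. This choice matters most.

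4. Compare against an untagged reporter with the same promoter to confirm degradation. The tag should remove about nine-tenths of the fluorescence, and the proteasome inhibitor MG132 should restore some. If a correctly built reporter glows without Pepper, compare transcripts by qRT-PCR and move to a weaker promoter.

5. If foci are dim, brighten each molecule, because stronger expression risks bringing the background back. Under miniCMV, a twelve-unit split-GFP design can give roughly triple the contrast of four tandem proteins.

6. Add an N-terminal nuclear localization signal. It preserves switching and can reveal about half again as many foci. Then count treated and untreated nuclei using the same construct and settings.

The promoter guidance rests on limited evidence for four-copy mNeonGreen at 24 hours, and overloaded degradation is inferred. Repeat the comparison for single fluorescent proteins, later readouts, other cells or stable integration. It does not apply to reporters that stay dark without degradation.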